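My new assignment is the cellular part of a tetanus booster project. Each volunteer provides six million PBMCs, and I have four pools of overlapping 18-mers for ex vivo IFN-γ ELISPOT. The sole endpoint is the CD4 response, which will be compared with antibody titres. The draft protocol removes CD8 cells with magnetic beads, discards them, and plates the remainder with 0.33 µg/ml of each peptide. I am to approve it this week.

Am I losing anything useful with those beads? I would be if we needed both subsets from a small sample. CD8 cells still make spots while attached, so plating them with 3.3 µg/ml per peptide avoids spending half the blood on a separate CD4 depletion.

But our only endpoint is CD4. Nobody is splitting the sample, and all of it already goes toward the measurement we want. The discarded cells would answer no question in this project.

The draft also leaves the CD4 cells unbound among their accessory cells, at a suitably low dose. Capturing them or using tenfold more peptide could lower their counts, although the size of either loss is poorly established.

I will approve it as written. After depletion and a second pass on the magnet, I will confirm that over 95% of CD8 cells are gone and resuspend the remainder in 1.2 ml. That makes twelve 100 µl wells, covering four pools, DMSO and mitogen in duplicate. I will incubate for 24 hours and express counts per 500,000 starting PBMCs.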